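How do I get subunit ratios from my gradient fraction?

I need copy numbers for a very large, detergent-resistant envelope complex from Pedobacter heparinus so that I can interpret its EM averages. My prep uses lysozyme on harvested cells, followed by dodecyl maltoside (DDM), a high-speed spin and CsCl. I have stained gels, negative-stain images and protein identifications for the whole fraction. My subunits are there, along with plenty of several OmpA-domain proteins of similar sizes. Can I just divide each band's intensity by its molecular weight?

Best answer: Those bands may be mostly other proteins, so your ratios would be unreliable. OmpA domains bind peptidoglycan, and treating whole cells seems to leave pieces of wall that carry such proteins through both pelleting and CsCl. The fix is to digest after detergent has uncovered the wall, then spin away from what comes loose.

1. Keep washed cells on ice for 45 minutes in 1% DDM, 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose and 5 mM MgCl₂, with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant for 40 minutes at roughly 140,000 × g and 12 °C.
4. Resuspend the pellet in 0.5 mg/mL lysozyme, 5 mM EDTA, 1% DDM, 500 mM NaCl and 50 mM Tris pH 7.5, with protease inhibitors. Hold it at 37 °C for 15 minutes.
5. Spin as in step 3 and keep the pellet. Steps 4 and 5 matter most, because the freed proteins should now be too small to sediment.
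6. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Bring CsCl to 30% (w/v) and run for 17 hours at roughly 215,000 × g in a small swinging-bucket rotor.
7. Wash out the CsCl by diluting fractions in buffer containing 500 mM NaCl and 0.5% DDM, pelleting and resuspending.

Find your complex using gels and grids, and identify each major band by mass spectrometry before quantifying. If wall-binding proteins persist, revisit the digestion. For a fragile complex, try a longer, cooler incubation. Even clean ratios will be approximate, and loosely attached inner-membrane subunits may be missing.

The wall explanation is an inference, and the improvement is a qualitative observation from one species. Check it by running your current order in parallel on the same cells.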